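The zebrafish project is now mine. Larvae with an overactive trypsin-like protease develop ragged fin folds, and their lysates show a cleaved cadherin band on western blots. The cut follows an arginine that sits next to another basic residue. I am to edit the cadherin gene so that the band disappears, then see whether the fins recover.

Editing both residues is tempting, but I could gain almost nothing and get fins that fray because the cadherin has failed. I will convert only the arginine at the cut to glutamine, revisiting its neighbor if a strong fragment band survives in protease-overactive larvae.

Even a plentiful, properly placed, dimerizing cadherin may be defective. Since I am borrowing from one mouse protein, the fish must decide. I will raise otherwise normal homozygotes alongside wild types, cadherin nulls and protease nulls, recording survival, fin histology and dye entry. Looking like protease nulls hints that cutting is needed. Looking like cadherin nulls rules out the rescue experiment.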